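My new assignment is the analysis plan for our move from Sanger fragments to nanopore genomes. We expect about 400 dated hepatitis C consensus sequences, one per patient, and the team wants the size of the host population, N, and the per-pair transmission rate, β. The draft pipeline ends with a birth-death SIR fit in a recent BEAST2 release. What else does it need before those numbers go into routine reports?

I can't let convergence be the only gate. Given idealized simulated epidemics, v2.1.3 on default priors converges while inflating N roughly fivefold and typically shrinking β roughly tenfold. Whether a newer release escapes this isn't established, and labs get differing results. So I'll simulate several dated genome alignments like ours, with N and β chosen by me, and compare our exact pipeline's answers with those values.

I also need to add kernel-ABC, approximate Bayesian computation that favors parameters producing trees shaped like ours. It gets much closer on both quantities in simulated data. Its input will be our rooted, time-scaled maximum-likelihood tree. Each step needs ten simulated trees, randomly pruned to our tip count. With every tree ladderized and scaled by its mean branch length, I'll average normalized subset-tree kernel scores, using decay 0.35 and branch-length tolerance 2. I should budget for about 10,000 slow steps.

The report template will draw removal and sampling rates from BEAST2, and N and β, with intervals, from kernel-ABC.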